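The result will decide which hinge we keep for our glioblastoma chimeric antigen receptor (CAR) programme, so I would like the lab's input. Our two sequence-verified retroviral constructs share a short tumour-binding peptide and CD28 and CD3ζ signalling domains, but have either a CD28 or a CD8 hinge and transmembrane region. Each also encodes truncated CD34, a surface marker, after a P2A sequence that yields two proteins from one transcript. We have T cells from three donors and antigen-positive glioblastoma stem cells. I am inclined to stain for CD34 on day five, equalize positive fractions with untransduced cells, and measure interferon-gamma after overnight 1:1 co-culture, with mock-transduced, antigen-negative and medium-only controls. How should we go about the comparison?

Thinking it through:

What does matching CD34 actually make equal? It matches the fraction of cells translating the construct. After separation at P2A, however, the marker and the CAR fold, travel to the membrane and turn over independently. The hinge and transmembrane region influence those steps, and they are exactly what differs here. Two cultures could thus look identical for CD34 while one displays very little CAR, and correct sequences would not exclude that.

Would that change the decision? Low interferon-gamma could mean that the hinge positions the short peptide badly, or that the receptor scarcely reaches the surface. The first is a reason to reject the hinge for this target, whereas the second might be repaired at a domain junction. None of the proposed controls separates them, since both give low background and a weak response to tumour.

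Could a high response mislead us instead? A hinge that promotes clustering can signal without antigen, but that would appear in the medium-only and antigen-negative wells. Donor recognition of foreign HLA on the stem cells would appear with mock-transduced cells. Both are adequately covered.

Does adding untransduced cells distort the comparison? Once the positive fractions match, each well has the same numbers of transduced cells, total T cells and targets, so I see no problem. Donors may differ greatly in cytokine output, but comparing the constructs within each donor removes much of that variation. Three should reveal a large, consistent difference, though not settle a narrow one.

I would run your comparison with one addition, which is to stain for surface CAR alongside CD34 on day five, using a reagent against the shared binding peptide and mock cells to set background. I am sure CD34 cannot guarantee equal display, though unequal display here is only a risk. If surface levels are similar, keep the hinge with the consistently stronger antigen-specific response. If one receptor is scarce, treat that as an expression problem in that construct before judging its hinge.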